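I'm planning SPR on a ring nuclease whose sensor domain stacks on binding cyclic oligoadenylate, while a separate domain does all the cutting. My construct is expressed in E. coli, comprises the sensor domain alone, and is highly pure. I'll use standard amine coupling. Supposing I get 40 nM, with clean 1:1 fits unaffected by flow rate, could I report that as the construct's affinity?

Best answer: The thing to establish is whether anything besides unbinding feeds the decay, because a fit lumps all losses together and so overstates the one you wanted. With some ring nucleases, tight packing on a chip probably allows assembly and cleavage. Products drift off, and KD comes out far too high.

But that route needs a catalytic site, and you've left the cutting domain out. However closely your sensor domains sit, they can't turn the ligand into fragments, so turnover adds nothing to the off-rate.

So yes. Run it as planned, with your normal referencing and replicates, and report 40 nM as the sensor domain's KD under those conditions.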